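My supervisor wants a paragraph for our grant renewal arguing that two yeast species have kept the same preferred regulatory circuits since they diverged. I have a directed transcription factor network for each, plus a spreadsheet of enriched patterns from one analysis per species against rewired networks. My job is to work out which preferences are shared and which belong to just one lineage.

Before writing about evolution, I need each species to agree with itself. Edge switching yields correlated networks, so an apparent species difference could be mere variation between runs. I'll rerun each network under four seeds and compare the null histograms, their centres and widths, and the calls. Where these conflict, I'll switch longer before and between samples, marking anything still unstable as unresolved.

Do the spreadsheets test counts, or shares of all connected subgraphs of that size? Those can give contrary answers. I'll fix counts as primary for both species, calculate shares alongside, and argue only from replicated calls.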